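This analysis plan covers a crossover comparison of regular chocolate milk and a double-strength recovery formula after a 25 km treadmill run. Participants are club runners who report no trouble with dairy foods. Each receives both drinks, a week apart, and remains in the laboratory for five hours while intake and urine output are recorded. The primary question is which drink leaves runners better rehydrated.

The double-strength formula delivers a heavy carbohydrate load when exercise may have impaired absorption. Even dairy-tolerant runners could lose enough stool water to cancel or reverse a urine saving. We will therefore weigh stools separately at both visits, scoring none as zero, and ask about later diarrhoea.

Retention will equal water consumed, excluding solids, minus urine, stool water, sweat and respiratory losses. Stool water will be taken as 75–90% of stool mass. We will display every runner's paired difference and name a better drink only if the ranking holds throughout that range.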